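A leakage assay is meant to tell you what dose cells can tolerate. But a plant extract, added from ethanol, can make intestinal cells leak at low doses and look harmless at high ones. Possibly the damaging ingredients precipitate when there is too much of them.

Now take a greasy antibacterial peptide in a well cut into agar. A little clears a ring in the surrounding bacteria, while a lot may clear nothing. Nobody knows why. In either experiment, the top of the dose range impersonates the bottom.

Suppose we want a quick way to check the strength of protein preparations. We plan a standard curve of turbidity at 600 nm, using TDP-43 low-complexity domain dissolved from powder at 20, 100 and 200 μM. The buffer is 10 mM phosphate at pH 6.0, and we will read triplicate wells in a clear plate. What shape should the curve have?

Notice that we are trusting a poorly soluble material to respond steadily as we load more. With such materials the response can turn downward, sometimes through clustering, so that one reading fits two doses. Our protein stands where the extract and peptide stood, and cloudiness replaces leakage or clearing. The mechanisms may differ, but we risk calling a strong preparation weak.

For this domain, expect a hump. Turbidity at 200 μM can be about half that at 100 μM, and much like that at 20 μM. Excess protein stalls as tiny, nonfusing droplets, although the evidence comes from just one construct.

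So never take low turbidity to mean that you are near the saturation concentration. Dilute a faint sample twofold in the same buffer, keep the pH matched, and watch for several minutes. Larger droplets and more cloudiness put you on the far side of the hump. And if you want those droplets to fuse, go down to the narrow window around 40 μM.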